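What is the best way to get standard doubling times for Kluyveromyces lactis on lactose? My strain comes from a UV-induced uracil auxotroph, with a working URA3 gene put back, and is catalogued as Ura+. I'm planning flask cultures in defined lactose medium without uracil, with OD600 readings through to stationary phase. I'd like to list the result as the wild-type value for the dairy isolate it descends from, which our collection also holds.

Measure the dairy isolate itself for that value, and test your restored strain with uracil as well as without. Ura+ tells you that a strain can grow without uracil. It doesn't tell you that it grows at full speed, and restoring one gene doesn't undo other changes that UV may have caused.

The known example is in another yeast. Pichia pastoris X-33 descends from a histidine auxotroph and is commonly treated as wild type, but it grows more slowly when synthetic complete medium lacks histidine. It also keeps dozens of its parent's mutations. Whether your K. lactis has a comparable shortfall is unknown, and you can find out as follows.

1. Split one batch of lactose medium and add uracil to one portion. Grow independent replicates of both strains in both portions.

2. Prepare the inocula alike, wash them to limit nutrient carryover, and match starting density, flask volume, shaking and temperature.

3. Read OD often, including early on. A final reading alone can't distinguish a late start from slow division.

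4. Subtract the blank and plot ln(OD) against time. The slope of the exponential section is the growth rate, and doubling time is ln(2) divided by that slope. Record lag separately.

5. Compare the responses, allowing for scatter among replicates. If uracil helps only the restored strain, that strain has its own uracil limitation. If it helps both equally, a general nutritional effect is likely. If it helps neither, uracil isn't detectably limiting in this medium.

6. Where it helps, try a higher concentration to see whether growth improves further. Don't assume the first amount gives the top rate.

List the dairy isolate's doubling time as the wild-type value for this lineage. Give the restored strain a separate row, use uracil for it unless your comparison shows no benefit, and state the supplement beside each number.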